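Can a label change the answer it was added to reveal? Chemists find which RNAs a compound binds by crosslinking it to them and pulling it out. A capture tag present during binding can bring along so much unrelated RNA that the target disappears, probably because the tag or its linker is sticky.

Parasitologists test a Toxoplasma kinase by giving it a fluorescent tag that triggers destruction on demand. The fusion alone can reduce gliding, probably through its size, so destruction adds nothing and the kinase seems unnecessary. Both labels take part in the process under study.

**Exercise**

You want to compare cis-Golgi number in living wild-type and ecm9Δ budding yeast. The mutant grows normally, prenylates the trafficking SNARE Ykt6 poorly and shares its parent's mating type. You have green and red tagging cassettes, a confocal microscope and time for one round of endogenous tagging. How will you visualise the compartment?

**Solution**

The customary markers, Anp1 and Mnn9, are wall-building enzyme subunits, and resemble the kinase in having a job that a tag probably hampers. Wild type copes, but the tagged ecm9Δ strain can be unobtainable, wasting your one round.

Both opening problems are eased by a smaller attachment. That is insufficient here, because these enzymes depend on retrograde transport and are depleted from the mutant's Golgi. A viable fusion could still suggest, falsely, that cisternae have vanished.

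Select a protein outside the impaired pathway with a record of tolerating tags in this mutant. Put 3×EGFP on the C-terminus of Yol107w in both strains. In the same round, prepare a wild type that also carries red Anp1 to check cis identity, and pairs with red Sec7 to distinguish late Golgi. Measure total and punctate fluorescence before trusting the counts.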